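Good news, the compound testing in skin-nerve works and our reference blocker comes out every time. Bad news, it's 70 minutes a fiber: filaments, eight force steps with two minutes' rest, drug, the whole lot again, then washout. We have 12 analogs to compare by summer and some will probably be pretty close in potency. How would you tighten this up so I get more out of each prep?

I'd replace the force series with one repeated test force and dose cumulatively. Your two series cost about half an hour, mostly describing force dependence when what you need is potency.

1. Choose the force from your existing reference data. Take one giving about 60 to 70% of maximal firing and a clear block, and stick to one fiber class. Use filaments only to locate the field.

2. Apply it for 2 to 3 seconds once a minute, with five baseline responses and the probe left in position. Check this interval in a few vehicle runs, returning to two minutes if responses drift more than about 20%, as C fibers may.

3. Keep stimulating during wash-in so you can see the plateau. Give three ascending concentrations, half a log to a log apart, through a small ring over the field. If each takes 8 to 10 minutes, you get a rough potency estimate in about 35 minutes.

4. Reserve full washout for a few fibers per compound. After complete block, stimulate the nerve electrically outside the ring to confirm you still have the unit.

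5. Use the ring to preserve untreated skin for the next fiber, choosing well-separated fields and working distal to proximal. Test your seal with dye once beforehand.

6. Screen all 12 first at one concentration near the reference IC50, with four or five fibers each across at least three animals. Save the cumulative runs for the best three or four. Code and randomize compounds across preps, interleaving vehicle and reference.

Validate the short protocol with your reference first, and use its scatter to size the final comparison. Differences under about twofold will probably remain ties, best settled by solubility, selectivity or a cell assay if you have one. Keep stimulus timing identical, since block may be use dependent, and run the full force series on the winners. To catch threshold shifts in those, measure the force at the first spike during a continuous, feedback-controlled ramp, since shifts can hide between filaments or steps.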